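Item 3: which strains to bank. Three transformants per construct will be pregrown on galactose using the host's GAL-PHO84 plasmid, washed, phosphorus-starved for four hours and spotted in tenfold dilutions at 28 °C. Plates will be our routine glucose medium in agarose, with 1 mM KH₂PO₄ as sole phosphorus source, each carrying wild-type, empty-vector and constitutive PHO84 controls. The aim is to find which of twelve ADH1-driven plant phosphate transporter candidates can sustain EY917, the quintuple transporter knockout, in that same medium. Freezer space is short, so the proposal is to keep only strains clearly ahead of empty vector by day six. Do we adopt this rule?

Discarding a strain is a mistake only if it could have met the stated aim, which is to sustain EY917 on routine glucose medium with 1 mM phosphate. A candidate might fail there because its affinity is too low, it prefers another pH, or it reaches the yeast plasma membrane poorly. Those possibilities would undermine a claim that it is not a phosphate transporter, but each would still be a true negative for this purpose, because the test medium is the medium of intended use. Extra phosphate concentrations or pH values would answer a different question.

False positives could arise from stored polyphosphate or from Pho84 made during galactose pregrowth. Washing and four hours of starvation reduce the phosphate reserve, and glucose represses further expression from the GAL promoter. Some residual growth may persist, but the empty-vector cells have the same history, and a finite carryover cannot readily support colonies through a tenfold dilution series. Agarose limits contaminating phosphate, and any background uptake is likewise represented by the empty vector on the same plate.

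A suppressor mutation or an escape from glucose repression could produce growth unrelated to the candidate. Such events would usually appear as scattered colonies or as one discordant transformant, which three transformants per construct make recognisable. The same replication protects against losing a good construct through one defective clone.

A poor batch of plates could make every candidate appear negative, but the wild-type and constitutive PHO84 controls would reveal it, the latter showing that this host can be rescued under these exact conditions. The ADH1 promoter is active on glucose, so the carbon switch does not silence the candidates. Six days at 28 °C allows considerable time for slow complementation, and a strain still indistinguishable from empty vector by then offers little practical support for growth. Should the aim later broaden, discarded strains can be remade from the plasmids by routine transformation.

The rule matches the aim and should be adopted as written, banking only the strains clearly ahead of empty vector by day six.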